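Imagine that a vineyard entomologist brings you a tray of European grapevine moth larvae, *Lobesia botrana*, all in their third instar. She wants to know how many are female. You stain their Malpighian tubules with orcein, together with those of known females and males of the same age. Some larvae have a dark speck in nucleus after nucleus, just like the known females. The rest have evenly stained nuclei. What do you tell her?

Tell her that the larvae with specks are female and the rest are male. That speck is W chromatin. Its absence can mislead you in fifth instars of this species, whose highly polyploid nuclei may show little or none even in females. At that age you would turn to the gonads. But she brought third instars, in which the body is clear, and your matched controls confirm it. So read many nuclei per animal, divide the number of positive larvae by the total, and give her that fraction without correction.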